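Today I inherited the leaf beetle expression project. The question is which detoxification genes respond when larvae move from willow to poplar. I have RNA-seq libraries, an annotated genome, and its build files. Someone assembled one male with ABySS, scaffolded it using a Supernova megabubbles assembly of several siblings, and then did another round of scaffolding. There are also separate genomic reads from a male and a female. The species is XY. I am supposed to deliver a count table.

Ordinarily I would count reads against the annotation, trusting that scaffolding merely arranged the contigs. But this guide contains both haplotypes, and they can end up as separate genes. Many or most complete BUSCOs could be false duplicates, and my RNA reads would be split or discarded as ambiguous.

The likely remedy is a new guide, made from one beetle, exported as pseudohap2, with only one file retained. I would examine that file for BUSCO duplication, half-depth sequence and excess length, then use Purge Haplotigs and recheck if alleles remain. Rescaffolding and reannotation would precede counting.

Evidence for the size of this effect is narrow, so I will first audit our build.

1. I will run BUSCO on each input and intermediate to find where duplication rises. Copies coming almost entirely in pairs would fit retained haplotypes.

2. I will also score the annotation, with one isoform per locus. Later scaffolding can improve the genome score while the gene set stays redundant.

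3. I will total the scaffolds of at least 250 bp and compare that with a k-mer estimate from one beetle. The sibling reads break the diploid model. Agreement with flow cytometry would not reassure me, since it includes unassembled repeats.

4. I will label BUSCOs as single or duplicated in the current genome, then map genomic reads to a nonredundant assembly, perhaps the ABySS contigs if they pass. There I will calculate each gene's mean depth, both including and excluding mapping quality zero. Dividing the duplicated group's median by the single group's should give about one for artifacts and about two for real, collapsed copies. A one-sided Kolmogorov-Smirnov test will assess whether the duplicated group runs deeper.

5. I will confirm sensitivity using X-linked genes, expecting half the autosomal depth in the male and equal depth in the female.

Any duplicates supported by depth will keep their own rows in my table.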